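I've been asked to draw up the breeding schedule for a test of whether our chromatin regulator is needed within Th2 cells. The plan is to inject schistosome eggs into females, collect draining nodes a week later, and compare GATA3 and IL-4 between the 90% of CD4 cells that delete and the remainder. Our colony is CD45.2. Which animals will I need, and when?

Before counting cages, I should ask what the comparison group lives on. It is a small remnant, surrounded by mutants, in a process where cells induce each other. Remove most of the senders from such a circuit and a perfectly capable receiver may never switch on.

Here the message is IL-4, and one cell in ten probably can't supply enough if the other nine fail. Both groups would look poor, and I'd report no intrinsic role when there might be one. The evidence for this is thin, but finding out late would cost a round of breeding.

A tie with the Cre escapers can't exclude an intrinsic requirement, so I'll breed for mixed chimeras now. I need CD45.1 hosts, CD45.2 mutant donors, and a cross to produce CD45.1/CD45.2 control donors. Equal marrow shares should give 55% gene-sufficient cells. I'll add hosts for control-only chimeras, to judge whether the response is restored, and spares in case I must cut the mutant share. The original cohort also needs separate egg-injected controls. I'll book the chimeras' challenge at least eight weeks after irradiation and transfer, with mutant versus control donor cells in each mouse as the deciding comparison.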